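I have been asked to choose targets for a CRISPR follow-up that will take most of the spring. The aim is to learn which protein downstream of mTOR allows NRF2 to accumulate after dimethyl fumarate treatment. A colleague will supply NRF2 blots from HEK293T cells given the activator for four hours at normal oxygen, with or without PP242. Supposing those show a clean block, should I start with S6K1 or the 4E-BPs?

The whole target list would rest on one inhibitor. In this line, PP242 prevents drug-induced NRF2 buildup, but Torin1, rapamycin, and serum and amino acid starvation spare it. An off-target action is the likely reason, though stronger mTORC1 suppression isn't excluded. Since labs get different results, I'll compare all four against vehicle in our cells, with and without activator. Torin1 matters most, and it must lower phospho-S6K1, phospho-4E-BP1 and phospho-AKT Ser473 at least as far as PP242 does. I'll order guides for downstream targets only if PP242, Torin1 and genetic loss of mTOR signaling all block induction.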